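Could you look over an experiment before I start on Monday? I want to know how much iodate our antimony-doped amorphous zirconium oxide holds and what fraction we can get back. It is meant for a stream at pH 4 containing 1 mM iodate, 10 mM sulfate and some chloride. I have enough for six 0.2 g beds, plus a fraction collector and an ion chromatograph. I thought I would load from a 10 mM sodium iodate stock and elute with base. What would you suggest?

Most people would reach for that stock first, since it saturates a bed quickly. It will show about ten times your working capacity and leave a tenth to a fifth unstripped. Use your pH 4 stream instead, sulfate included, since chloride competes too weakly to represent it.

1. Feed fresh beds until the iodate concentrations entering and leaving agree.
2. Rinse with about 15 mL of deionized water. Bound iodate is the input less the effluent and rinse contents.
3. Collect 0.1 M NaOH eluate until release is negligible, and divide its iodate by the bound amount.
4. Wash, apply 0.1 M HCl until the pH is unchanged across the bed, and rinse briefly.
5. Complete about four cycles.

Is full recovery guaranteed? No. It is usual at these concentrations, but fresh doped oxide can fall short in both uptake and recovery on cycle one, and complete stripping is not established for real waters. Check any missing iodate by measuring iodine in the packing. Report the first cycle separately, and design around the later ones.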